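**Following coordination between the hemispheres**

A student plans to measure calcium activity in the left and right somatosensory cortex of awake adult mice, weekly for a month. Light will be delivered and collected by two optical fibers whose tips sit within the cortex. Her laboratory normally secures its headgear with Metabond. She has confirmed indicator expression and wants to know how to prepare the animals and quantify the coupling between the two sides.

The choice of cement affects optical data when light has to cross it. In imaging through intact skull, self-curing methacrylate and cyanoacrylate can leave lasting blind patches. There, NOA61 under a coverslip is preferable because bubbles can be removed before ultraviolet curing. It needs neither EDTA, which adds no measurable visibility, nor urea/detergent clearing, which tends not to last. That preference has mixed support across laboratories and calls for weekly checks of one's own windows.

Here, however, the light travels inside fibers that end below the bone. A bubble in the surrounding cement hides nothing, so the student should use Metabond as usual.

1. Measure each fiber's transmission before surgery, and choose a similar pair.
2. Under approved anesthesia and analgesia, expose, clean, dry and level the skull.
3. Drill small holes at matching left and right coordinates, leaving room for both connectors.
4. Lower the fibers slowly to equal depths, and control any bleeding.
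5. Apply Metabond to the dry bone and around the ferrule bases, keeping the polished ends clean. Let it harden fully before releasing the holders.
6. Add an opaque outer coat to block room light, cap the ferrules, and allow recovery and habituation.
7. At each session, clean the connectors and record both sides simultaneously at consistent light power, including a calcium-insensitive reference channel.
8. For each side, fit the reference to the calcium signal and calculate ΔF/F as (signal − fitted reference) / fitted reference. Inspect the traces for residual movement artifacts.
9. Compute the Pearson correlation between the corrected traces, comparing similar behavioral states across weeks.
10. Confirm both tip positions histologically at the end.

The cement's job in this experiment is to hold the fibers still, and the customary material does that well.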